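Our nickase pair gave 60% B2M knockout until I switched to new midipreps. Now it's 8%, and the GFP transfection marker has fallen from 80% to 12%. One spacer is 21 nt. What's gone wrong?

The new midipreps are almost certainly the problem, and they are failing at delivery. Knockout and GFP both fell about sevenfold, so editing per transfected cell has barely changed. The 21 nt spacer is fine if it is the one that gave you 60%, and it wouldn't lower GFP anyway.

My first suspect is endotoxin or carryover of salt or ethanol, particularly if the cells look unhealthy after transfection. Remake the DNA with an endotoxin-free kit, avoid overloading the column, and wash the pellet well with 70% ethanol before drying it briefly. Next is an overestimated concentration, because RNA and genomic DNA inflate absorbance readings and upset your ratio of DNA to reagent. Remeasure with a double-stranded DNA dye, such as Qubit, and adjust the amount. Less likely is a degraded, rearranged or incorrect plasmid, which means retransforming from the old stock and picking fresh colonies.

Today, run a nominal 200 ng of each old and new prep on a gel, both uncut and digested. Faint plasmid bands indicate a concentration error, a low smear suggests RNA, and unexpected fragments mean the construct is wrong. Look for an A260/280 near 1.8 and an A260/230 of about 2 or higher, although neither these ratios nor the gel will reveal endotoxin.

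The deciding experiment is to transfect the same batch of cells with old DNA, new DNA and an equal mixture, then read GFP and viability at 24 to 48 hours. Any trusted GFP plasmid of similar size can replace the old DNA. If the mixture is much worse than a half dose of old DNA alone, the new preps contain something inhibitory. If the old DNA also fails, try fresh transfection reagent and an earlier passage, and test for mycoplasma.

If you need cells in the meantime, sort the GFP-positive ones, which should be edited at close to your previous rate, or sort the B2M-negative 8% directly from your existing pool.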